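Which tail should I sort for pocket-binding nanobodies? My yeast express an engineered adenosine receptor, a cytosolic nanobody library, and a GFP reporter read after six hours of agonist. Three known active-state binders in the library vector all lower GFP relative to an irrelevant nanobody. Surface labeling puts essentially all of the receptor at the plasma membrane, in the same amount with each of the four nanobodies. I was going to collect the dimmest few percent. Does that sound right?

Yes, collect the dim cells. That choice goes wrong when a receptor traffics poorly and a coexpressed stabilizer apparently helps it reach the surface. Output scales roughly as surface receptor times signaling per receptor, so extra delivery can outweigh G protein competition and make good binders bright.

Your receptor is already at the surface, and known binders leave its amount unchanged. With that factor fixed, their lower GFP reflects less signaling per receptor. You have also measured the direction in the very format you will sort.

Use maximal agonist with the reporter below saturation, gate on healthy single cells, and put the cutoff where your known binders are most enriched over the irrelevant control. Regrow and sort again if needed. Retransform recovered plasmids into fresh reporter yeast, because cells that have lost the receptor or reporter will also be dim. Finally, confirm that hits spare an unrelated receptor and increase agonist affinity at yours. Nothing here calls for a parallel bright sort.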